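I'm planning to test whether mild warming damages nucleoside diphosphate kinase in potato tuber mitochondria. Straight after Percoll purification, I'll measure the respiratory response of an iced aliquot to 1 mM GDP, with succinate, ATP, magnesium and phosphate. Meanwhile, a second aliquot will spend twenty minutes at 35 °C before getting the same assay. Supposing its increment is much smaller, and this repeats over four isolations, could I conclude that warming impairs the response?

In your design, the untreated sample is always the earliest one taken from a new preparation. Anything that the material loses spontaneously in that interval will be credited to the treatment. Repeating the schedule reproduces the bias along with any real effect, so consistency is no protection.

There is a specific reason to worry with GDP. In fresh baker's yeast mitochondria, it can lift respiration about 2.3-fold in the first trace, yet only about 1.25-fold in aliquots run from 15–30 minutes later, even though they stayed on ice. The response then remains steady for hours. That rests on one laboratory's work with one strain, and potato may differ. If it doesn't, you could see an 80% smaller increment with no heat damage at all. Reversing the order on some days would still leave each preparation's comparison distorted.

You couldn't draw your conclusion until you had shown that unwarmed aliquots agree with each other. In every isolation, keep the first GDP trace as a separate observation. Start further iced aliquots 15–30 minutes later, and go on until two in succession give the same rise over baseline within your usual error. A fall across these would reveal a change that needs no warming. Once the response is level, interleave warmed and iced aliquots in balanced order, compare only those, and finish on an iced one to confirm that the untreated response stayed put.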